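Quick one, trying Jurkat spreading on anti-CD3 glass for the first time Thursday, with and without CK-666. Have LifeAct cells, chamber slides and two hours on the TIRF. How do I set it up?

I'd drop pretreated cells onto coated glass at the microscope and film them landing, one well at a time. Check that your slides have #1.5 coverglass bottoms, since ordinary slides won't work for TIRF.

On Wednesday, coat wells with 10 µg/ml anti-CD3 (OKT3 or UCHT1) in PBS overnight at 4°C, about 200 µl each for an eight-well slide. Two hours at 37°C also works. Include a poly-L-lysine-only well for comparison, and split the cells to reach about 0.5 million/ml on Thursday. Wash the wells three times before use and never let them dry.

Resuspend cells at 1 million/ml in warm, phenol red-free RPMI with 25 mM HEPES. Pretreat aliquots for 30 minutes with 100 µM CK-666 or matched DMSO, staggered 15 minutes apart. Put 200 µl of the same drug or DMSO medium in the receiving well, because inhibition reverses quickly on dilution.

Have the stage at 37°C beforehand, and spend the first 20 minutes setting focus lock, TIRF angle and exposure on cells in a spare coated well. Start with the 100x objective, low laser power and 50 to 100 ms exposures. For each run, begin recording, gently add 50 to 100 µl of cells, and image every 5 seconds for 10 minutes. Then snap several fresh fields to boost your cell numbers. Alternating conditions, you should fit in three wells of each.

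Controls should spread within 3 to 5 minutes into discs with a bright actin ring. With CK-666, expect smaller, spikier footprints, and compare area and circularity at a fixed time after each cell's first contact. If controls won't spread, check temperature and coating first. As insurance, let cells spread on a second slide for 5 to 10 minutes and fix in 4% paraformaldehyde to image later.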